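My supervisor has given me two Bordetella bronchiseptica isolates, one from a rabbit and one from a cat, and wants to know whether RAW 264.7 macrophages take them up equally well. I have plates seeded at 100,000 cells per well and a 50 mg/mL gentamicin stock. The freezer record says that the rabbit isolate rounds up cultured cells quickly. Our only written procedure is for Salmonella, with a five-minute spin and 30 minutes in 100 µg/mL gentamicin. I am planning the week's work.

My biggest concern is whether the drug will kill everything outside the cells. At 100 bacteria per macrophage I will add ten million per well, and I might recover only 0.01%, or 1,000 CFU. A 99.9% kill would leave 10,000 alive. Washing would not dislodge the adherent ones, and both isolates could look the same whatever their real uptake. For a half-hour exposure, I should expect to need about 1 mg/mL, ten times our Salmonella dose.

The evidence for that concentration is slim, and isolates may differ, so titration comes first. I will put each isolate's full inoculum in cell-free assay medium with 0.25, 0.5, 1 or 2 mg/mL for 30 minutes, wash out the drug, and plate the whole sample. My working dose will be the lowest that reproducibly clears both.

Next I will infect for an hour with no spin. The rabbit isolate sounds cytotoxic, and forced contact can bring on damage within 20 minutes. Gentamicin would enter the dying cells and make that isolate seem to avoid ingestion.

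Then I will treat for 30 minutes at 37 °C. For 1 mg/mL, I need 20 µL of stock per mL of final volume. Parallel wells will get 40–100 nM bafilomycin A1 with the gentamicin, since higher counts there would point to lysosomal killing during this step.

Before lysis, I will test the medium for lactate dehydrogenase. Anything above the uninfected wells means repeating with fewer bacteria or less time. Otherwise I will wash, lyse with 0.5% Triton X-100, plate, and calculate 100 × recovered CFU / input CFU.

Last, I will multiply input by the cell-free surviving fraction and make sure this background lies far below my smallest count. Because so much gentamicin might reach internal bacteria, I will confirm any difference with staining that tells inside from outside.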